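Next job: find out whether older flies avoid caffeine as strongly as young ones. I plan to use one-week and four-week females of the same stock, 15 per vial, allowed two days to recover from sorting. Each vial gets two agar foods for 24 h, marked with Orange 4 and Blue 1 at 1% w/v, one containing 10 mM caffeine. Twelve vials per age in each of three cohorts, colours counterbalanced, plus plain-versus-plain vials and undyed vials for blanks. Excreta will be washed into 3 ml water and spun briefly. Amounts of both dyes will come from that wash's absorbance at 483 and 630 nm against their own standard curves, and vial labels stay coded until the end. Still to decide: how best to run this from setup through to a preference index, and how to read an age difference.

Both dyes share one wash, so could either inflate the other's reading? Orange 4 absorbs essentially nothing at 630 nm, and 483 nm lies in Blue 1's absorbance trough. Even a few percent of extra apparent orange would shift a balanced index by only roughly 0.02, in opposite directions when the colours swap. Separate standard curves are enough.

Make both foods from one base batch, alternate their positions, and run the ages together at the same temperature and humidity. Record deaths at 24 h, remove flies and food, then wash, spin and read within the linear range. Subtract age-matched undyed blanks and convert each dye to food volume.

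For each vial, calculate (caffeine − plain)/(caffeine + plain), so negative values mean avoidance, and report total volume per fly too. Plain-versus-plain vials should sit near zero at both ages. Decode, then compare ages using vials as replicates, with cohort and colour arrangement in the model. An index consistently nearer zero in four-week females means they avoid 10 mM caffeine less strongly, while a more negative one means stronger avoidance.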